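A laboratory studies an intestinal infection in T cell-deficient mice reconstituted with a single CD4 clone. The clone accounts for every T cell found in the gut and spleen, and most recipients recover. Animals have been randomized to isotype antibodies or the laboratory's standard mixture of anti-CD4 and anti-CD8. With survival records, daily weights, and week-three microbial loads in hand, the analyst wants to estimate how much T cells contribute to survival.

Each mouse either survives or dies, so a surviving proportion S among n independent animals has approximate variance S(1 − S)/n.

In general, the change after removing both subsets is D = a + b + I, where a and b are the effects of removing CD4 and CD8 cells separately and I is their interaction. Where both populations exist, these terms can cancel, hiding harmful single depletions. Evidence for such reversal varies by model, and animals with both subsets need four groups to check it.

These recipients contain only a CD4 clone. With no CD8 T cells to remove or interact with, b and I are zero, leaving D = a. The existing comparison therefore answers the question.

Calculate D = S(depleted) − S(control). Add the two variances and take the square root for its standard error. An approximate 95% interval is D ± 1.96 standard errors. Compare the curves with one log-rank test at 0.05. Confirm that the clone was depleted in the gut, then compare weight recovery and survivors' microbial loads for effects on resolving disease.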